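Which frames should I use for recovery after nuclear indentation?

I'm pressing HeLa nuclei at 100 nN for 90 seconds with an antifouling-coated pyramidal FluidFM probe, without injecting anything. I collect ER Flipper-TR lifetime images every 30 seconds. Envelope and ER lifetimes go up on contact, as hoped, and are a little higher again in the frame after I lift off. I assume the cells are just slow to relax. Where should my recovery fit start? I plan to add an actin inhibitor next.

Don't fit that as passive recovery. Slow relaxation could keep lifetime high, but it cannot by itself raise it. Withdrawing a pyramid from a deep indentation probably stresses the cell a second time. Membrane dragging on the tip is one untested explanation, and the rise happens even with coating and without injection.

The biggest improvement is to switch to a sharpened cylinder, such as one with a 1 µm aperture and 50° bevel. Lifetime should then hold steady or dip after removal. Cylinders put more tension at the contact site and less into the ER, and they can expose an envelope increase after actin disruption that pyramids mask. The envelope signal during indentation looks similar with both shapes, so it won't warn you of the difference.

Here is how I would proceed.

1. If you keep any pyramid experiments, pair them with cylinders of similar stiffness.

2. Test a range of forces at a 1 µm/s approach. Puncture is likely around 10–50 nN for cylinders, sometimes with an envelope lifetime dip, and 50–100 nN for pyramids, possibly without one. Assume 150 nN penetrates.

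3. Record baseline, the entire hold, the moment after lift-off and about five minutes later. Your 30 second frames are fast enough. Never vary hold length or retraction speed.

4. Fit envelope, ER and contact site individually by two-exponential reconvolution. Fix the short component in each image and use the long one.

5. Report two numbers per cell and region: loading (indented minus baseline) and withdrawal (first frame out minus last frame in).

6. Test the withdrawal number against drift in untouched cells and creep in cells kept indented for the same total time. Flipper senses lipid packing, so lifetime alone won't prove a mechanical cause.

The evidence is slim and may not extend to shallow indentation, spheres or other cell types. Run a pilot to learn how large and lasting your rise is.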